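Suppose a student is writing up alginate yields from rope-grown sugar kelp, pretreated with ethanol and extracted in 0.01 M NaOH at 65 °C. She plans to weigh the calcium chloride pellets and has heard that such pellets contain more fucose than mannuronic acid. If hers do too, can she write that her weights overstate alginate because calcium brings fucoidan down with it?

She can call that the probable explanation, but cannot state it as fact. Pellet mass equals alginate plus everything else. Mannuronic acid measures around a twentieth or less and fucose exceeds it, leaving most mass unassigned. Salts might occupy some, as might alginate missed through hydrolysis losses or uncounted guluronic acid.

She should measure both uronic acids in washed pellets, unwashed pellets and supernatants, where some alginate escapes, beside a known alginate. If purity or capture is poor, she should try summing mass × recovery-corrected uronic fraction × 0.907 over calcium and ethanol precipitates. Meanwhile, she should report "CaCl₂-precipitated solids".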